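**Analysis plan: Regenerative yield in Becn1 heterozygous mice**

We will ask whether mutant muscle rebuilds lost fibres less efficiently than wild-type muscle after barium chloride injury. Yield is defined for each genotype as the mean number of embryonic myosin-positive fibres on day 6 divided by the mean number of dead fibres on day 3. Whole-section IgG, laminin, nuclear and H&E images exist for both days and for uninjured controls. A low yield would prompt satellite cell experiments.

The denominator will include only IgG-positive fibres surrounded or invaded by infiltrate, scored blind. Positive fibres with genotype-normal size and shape, peripheral nuclei and no infiltrate will be tabulated as leaky. These may survive without needing replacement, so including them could create a false regeneration defect.

Because evidence for such survival is sparse, we will examine the corresponding regions on day 6 before calculating yield. Full-sized, peripherally nucleated fibres will support the exclusion. Small, centrally nucleated fibres expressing embryonic myosin will require us to revise it.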